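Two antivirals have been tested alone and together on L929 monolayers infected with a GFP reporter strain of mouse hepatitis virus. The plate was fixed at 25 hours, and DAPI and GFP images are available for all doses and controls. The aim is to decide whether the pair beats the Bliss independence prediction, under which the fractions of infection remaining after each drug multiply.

A calculation from green cells alone could report an interaction that does not exist. Infected cells brighten, fuse and then lose GFP as they die, sometimes remaining attached.

Let I be the infected fraction of nuclei and d the share of those gone dark. GFP measures I × (1 − d). Ignoring background, the measured treated-to-vehicle ratio is therefore the true ratio multiplied by (1 − d_treated) / (1 − d_vehicle). If, for illustration, half the vehicle infection were dark and all treated infection bright, each ratio would double. The Bliss product would quadruple while the combination only doubled, mimicking synergy.

Dark syncytia still contain clustered nuclei, which supplies the correction. Define S by merging adjacent DAPI nuclei, with cutoffs that capture hand-marked syncytia and almost nothing in equally dense uninfected wells. With G as the nuclei in GFP regions, estimate:

I = (nuclei in G + nuclei in S − nuclei in both) / all nuclei.

Subtract the uninfected background before forming ratios. Report syncytia, GFP area and cell number separately too. Real values of d must be estimated from your overlays, and detached cells remain uncounted.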